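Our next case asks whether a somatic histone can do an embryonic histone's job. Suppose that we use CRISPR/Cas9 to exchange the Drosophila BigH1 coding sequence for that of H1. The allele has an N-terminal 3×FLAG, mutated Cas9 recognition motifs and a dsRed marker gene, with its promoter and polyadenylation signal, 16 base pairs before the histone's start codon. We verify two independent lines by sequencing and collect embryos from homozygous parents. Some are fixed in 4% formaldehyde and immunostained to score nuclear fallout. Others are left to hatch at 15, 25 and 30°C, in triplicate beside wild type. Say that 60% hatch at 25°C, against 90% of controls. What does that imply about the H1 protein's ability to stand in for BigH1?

A coding-sequence swap tests a protein only if the new gene is expressed as the old one was. Early embryos rely on BigH1 supplied by the mother, so we need the native promoter to produce a translatable H1 message during oogenesis.

The small FLAG tag is usually tolerated, and a few altered bases at the Cas9 sites are unlikely to matter much. The marker is more serious. At 16 base pairs before the start codon, it puts a whole transcription unit between the BigH1 promoter and the histone sequence. If it faces the same way, its polyadenylation signal will end most transcripts before they reach H1. If it faces the other way, we get opposing transcription and a long leader full of upstream start codons. Either way, we expect much less histone, possibly almost none.

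Both lines share this design, so their agreement cannot help, and sequencing says nothing about expression. Nuclear fallout and temperature sensitivity could equally follow from too little linker histone or from the wrong kind.

The drop from 90% to 60% therefore does not tell us that H1 is a poor substitute, since it might work fully at the proper dose. We should excise or relocate the marker, make a matching FLAG-BigH1 control, and confirm comparable protein levels in early embryos by anti-FLAG blotting before comparing hatching again.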